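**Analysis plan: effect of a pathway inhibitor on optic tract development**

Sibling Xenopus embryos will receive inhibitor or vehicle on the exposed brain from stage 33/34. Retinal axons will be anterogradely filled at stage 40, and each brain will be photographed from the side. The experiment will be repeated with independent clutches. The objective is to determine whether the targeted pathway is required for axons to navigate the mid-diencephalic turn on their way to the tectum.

**Primary outcome.** The outcome will be W2/W1, where W1 is tract width at the turn, perpendicular to its course, and W2 is the maximum width beyond the turn. Loss of guidance can arrest many axons at this point while the others continue normally. Turn angle, tract length and tectal arrival reflect the continuing axons and can therefore give a false negative.

**Measurement.** Anatomical landmarks, edge criteria and the distal search boundary will be fixed from pilot controls. These controls will also confirm that most axons have arrived by labeling, because immature tracts taper. The scorer will be blind to treatment.

**Inclusion.** All adequately filled brains will be assessed regardless of tectal innervation. W2 will be zero where axons reach the turn without passing it. Tracts failing to reach the turn will be reported as a separate category.

**Comparison.** We will aim for roughly 20 to 30 brains per group over three clutches. Ratios will be compared with those of sibling controls, expected to lie near 1, with clutch as a blocking factor. Angle, straying and loosened bundling will be secondary outcomes.

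**Verification.** Both widths will be reported, as widening at the turn can mimic a stall and widening beyond it can mask one. A conclusion of stalling will require axon endings at the turn. Endings spread along the tract will prompt a later time point to assess slowed growth.

**Site of action.** Following a positive result, a dominant-negative construct will be electroporated into the brain with the eye spared, and the ratio remeasured. Comparable narrowing will implicate the tissue around the tract. Local sema3a and slit1 transcripts, which can decline within hours, will also be assayed.

**Limitations.** The ratio does not estimate the percentage of arrested axons, is unsuitable for sparse fills and may miss wholesale misdirection. Its advantage over turn angle is reasoned but has not been directly tested, so both will be presented.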